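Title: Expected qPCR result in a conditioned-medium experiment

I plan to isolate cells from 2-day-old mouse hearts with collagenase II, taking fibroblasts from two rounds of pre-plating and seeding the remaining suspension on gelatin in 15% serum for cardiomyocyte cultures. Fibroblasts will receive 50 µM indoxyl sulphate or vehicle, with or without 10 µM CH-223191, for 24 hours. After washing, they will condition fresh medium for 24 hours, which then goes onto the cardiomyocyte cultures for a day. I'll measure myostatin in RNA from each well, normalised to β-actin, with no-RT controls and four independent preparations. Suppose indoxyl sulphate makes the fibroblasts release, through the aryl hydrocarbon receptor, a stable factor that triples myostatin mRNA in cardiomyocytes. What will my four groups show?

The first thing I'd consider is that your RNA comes from a mixed culture. Pre-plating leaves some fibroblasts behind, and they grow in 15% serum and contribute plenty of β-actin. Because all four groups come from the same suspension, that extra β-actin cancels in the fold change unless the conditioned media affect it differently. Hiding a threefold induction would require β-actin per well to roughly triple relative to vehicle in one day, which is unlikely in cultures already stimulated by serum.

Any myostatin from those fibroblasts behaves differently, because an unresponsive background doesn't cancel. If they supplied a fifth of baseline myostatin, you would see 2.6-fold, and if they supplied half, you would see twofold. They would need to supply nearly all of it to conceal the response, which is unlikely in a myocyte-enriched culture.

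The other difference between the media is possible drug carryover. Indoxyl sulphate is water-soluble, and washing followed by fresh medium should dilute it roughly a hundredfold or more, leaving too little to be a likely direct stimulus. CH-223191 is more lipophilic and may linger, but that would only prolong the intended block in the fibroblasts. At 10 µM it should inhibit most of the receptor response.

Under your supposition, expect vehicle at 1, CH-223191 alone at about 1, indoxyl sulphate at roughly two- to threefold, and indoxyl sulphate plus CH-223191 back near 1, perhaps slightly above if blockade is incomplete. This assumes that release continues after washout, as it reasonably would for a transcriptionally induced factor, since anything secreted earlier is discarded. Similar raw β-actin Cq values at equal RNA input would support the normalisation.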